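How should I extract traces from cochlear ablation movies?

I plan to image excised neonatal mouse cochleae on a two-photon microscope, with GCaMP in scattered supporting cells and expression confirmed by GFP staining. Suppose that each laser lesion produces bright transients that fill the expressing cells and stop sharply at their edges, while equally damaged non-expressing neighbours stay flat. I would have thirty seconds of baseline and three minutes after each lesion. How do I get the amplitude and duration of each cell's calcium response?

Ordinary ΔF/F₀ analysis will do. The time to worry is when brightening is dim or diffuse, because excised mouse cochlea can brighten under two-photon imaging without any indicator. After damage, that light lasts about a minute, much like an averaged GCaMP response, so such signals need comparing with identically damaged indicator-free tissue.

Your transients, however, are bright and follow the expressing cells' outlines, and the equally damaged neighbours stay flat. If the tissue itself were brightening appreciably, those neighbours would show it too.

Register the frames to correct movement, and exclude any taken during the ablation pulse. Outline each expressing cell, average its pixels in every frame and subtract the detector's dark offset to get F. Take F₀ as the mean of your thirty-second baseline, then calculate ΔF/F₀ = (F − F₀)/F₀. Use the peak as the amplitude and the width at half that peak as the duration. Keep track of which animal each cell came from, and report these transients as calcium responses.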